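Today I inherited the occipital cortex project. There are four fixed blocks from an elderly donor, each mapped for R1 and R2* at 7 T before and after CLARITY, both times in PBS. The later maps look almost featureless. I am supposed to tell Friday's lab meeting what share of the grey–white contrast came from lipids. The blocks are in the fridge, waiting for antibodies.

I should hold the antibodies. Matching buffers did not match water content, since cleared blocks can reach triple their volume. Dilution could be hiding surviving contrast. I will equilibrate them in 47.5% 2,2′-thiodiethanol (TDE), check that grey and white volumes are back near baseline, and rescan. Taking C as white minus grey for each rate, I will present 1 − C(after)/C(baseline) for both media. Partial recovery is only thinly documented, so I need to measure it myself. Solvent effects and iron loss still prevent me from calling either number purely lipid.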